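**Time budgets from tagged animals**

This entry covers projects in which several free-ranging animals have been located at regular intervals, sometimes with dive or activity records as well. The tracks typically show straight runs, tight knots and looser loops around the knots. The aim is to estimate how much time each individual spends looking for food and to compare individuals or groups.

The looser loops suggest a second scale of search. A pooled two-state hidden Markov model can absorb them into transit, unevenly among animals, creating false differences in budgets.

1. Assign unreliable intervals, and non-diving intervals in divers, to known states so that they cannot distort the movement states.
2. Fit both two and three movement states, pooling animals to keep labels comparable. Specify gamma step lengths and wrapped Cauchy angles centred on zero. Try about 25 starting sets to avoid local optima.
3. Name the three states focused search, broad search and transit, from slowest and most tortuous to fastest and straightest.
4. Plot the distributions and both decoded tracks. This is the deciding step, since BIC often rewards surplus states. Accept three only if the addition is coherent and restricts transit to rapid, directed travel.
5. Inspect the transition probabilities, because nested searching should reach focused search mainly via broad search.
6. Tabulate focused, broad and total search per animal to reveal which differences depend on the model. Treat search as putative foraging, since resting and slow travel can resemble it.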